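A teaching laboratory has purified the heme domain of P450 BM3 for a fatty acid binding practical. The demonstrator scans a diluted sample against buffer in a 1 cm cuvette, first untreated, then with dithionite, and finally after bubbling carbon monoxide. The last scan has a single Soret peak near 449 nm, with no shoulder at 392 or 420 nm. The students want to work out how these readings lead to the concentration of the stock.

Absorbances add, so each scan is the sum of contributions from every form of the enzyme present. Let c be the P450 concentration in the cuvette, and let f be the fraction that is reduced and goes on to bind CO.

Any enzyme that remains ferric contributes equally before and after CO, so it disappears on subtraction. The reduced fraction changes its spectrum and supplies the whole signal. Taking 490 nm as a reference removes baseline offsets, and the Beer–Lambert law gives

ΔA450 − ΔA490 = 0.091 × f × c × l,

where c is in µM, l is in cm and 0.091 µM⁻¹ cm⁻¹ is the conventional difference coefficient.

The signal thus measures the product of f and c. This matters for CYP11B1, where dithionite leaves f below one even at saturating substrate. For that protein, one replaces substrate with 5 mM Cymal-5 to complete the conversion, or reads the substrate-saturated ferric enzyme at 393 nm.

Here the final scan was taken against buffer, so leftover ferric enzyme would show near 392 nm if high spin, or near 418 nm if low spin. Inactive P420 would show near 420 nm. Neither region has a shoulder, so f is effectively one and the usual calculation is valid.

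1. Subtract the dithionite scan from the scan taken after CO.
2. Read the resulting difference at 450 nm and at 490 nm.
3. Subtract the second reading from the first, keeping its sign.
4. Divide by 0.091 to obtain the micromolar concentration in the 1 cm cuvette.
5. Multiply by the total sample volume divided by the volume of stock used.

Together these give stock µM = (ΔA450 − ΔA490) × dilution factor / 0.091. The class can use this value directly, with no additive or further measurement.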